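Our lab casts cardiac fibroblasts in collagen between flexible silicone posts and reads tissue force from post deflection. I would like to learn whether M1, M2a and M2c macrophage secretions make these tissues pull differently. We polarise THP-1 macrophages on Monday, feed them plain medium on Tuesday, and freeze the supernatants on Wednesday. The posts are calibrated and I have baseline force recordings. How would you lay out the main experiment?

Start by keeping the medium you remove on Tuesday. It holds the early M1 output of TNF-α, IL-1β and IL-18, which may be nearly absent on Wednesday, making the subsets seem equivalent. It also contains polarising agents that can affect fibroblasts directly, so you need to rebuild its secreted components separately.

1. Centrifuge Tuesday's medium and store it at −80°C. Refeed without agents and save Wednesday's medium likewise. Do this for three or more independent batches.
2. Quantify TNF-α, IL-1β, IL-18, IL-12, IL-8, MCP-1, TGF-β and your polarising cytokines in both harvests. Consider IL-6 too.
3. If the factors that distinguish the subsets last into Wednesday, your frozen stocks may serve. Otherwise, prepare one blend per subset from recombinant proteins at Tuesday's average concentrations, excluding the agents.
4. Incubate each subset's agents in cell-free medium for 24 hours, so that they age as they would in culture.
5. Once the collagen has set, assign tissues to plain medium, Tuesday's medium, aged agents, blend, or blend with aged agents.
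6. Hold serum constant within comparisons. Try the blends at 2.5% and 10%, favouring the lower level because serum promotes contraction and can hide effects.
7. Record deflection at 24, 48 and 72 hours, and multiply by post stiffness to obtain force.

The decisive check is whether blend with agents gives roughly the same force as Tuesday's medium. If it does not, look for missing factors or incorrect active doses. If it does, compare the blends alone to answer your question. Setting Tuesday's medium against agents alone shows whether carryover could account for its activity.

Support for this approach is limited and comes from dermal fibroblast gels, so your own timing measurements matter. The blends also lack vesicles, lipids, unmeasured proteins and two-way signalling between cells.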